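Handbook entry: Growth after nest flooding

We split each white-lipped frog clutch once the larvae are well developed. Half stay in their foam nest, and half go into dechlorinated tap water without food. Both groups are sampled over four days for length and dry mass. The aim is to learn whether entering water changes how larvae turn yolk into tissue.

Larvae this advanced may already be able to swallow. Even clear water can offer enough microbes and debris to fill their guts within two days, while nest siblings remain packed with yolk.

1. Sample at splitting, then sample both groups together twice daily, because visible yolk can vanish quickly.
2. Photograph every belly under the dissecting microscope, opening opaque ones. Score yolk, foreign material and feces separately against nest siblings. This step matters most, because size cannot separate feeding from yolk use.
3. Restrict yolk conversion claims to samples preceding ingestion, since emptying a gut leaves behind any tissue built from food.
4. For each clutch and treatment, divide dry tissue gained by dry yolk lost. Exclude gut contents from both, as they are easily weighed with yolk.
5. Check when any size advantage begins. If it appears only after foreign material does, report greater growth in water, with yolk use and incidental feeding as possible causes.

These precautions rest on qualitative evidence from one species, so let your gut scores show whether ours feeds.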